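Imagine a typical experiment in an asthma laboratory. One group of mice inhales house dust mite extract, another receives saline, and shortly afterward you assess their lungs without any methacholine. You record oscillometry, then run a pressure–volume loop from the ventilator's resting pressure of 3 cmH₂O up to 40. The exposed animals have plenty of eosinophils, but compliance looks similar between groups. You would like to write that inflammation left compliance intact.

Notice that the loop starts at 3 cmH₂O, with air still inside. Equal pressures do not guarantee equal starting volumes, which probably helps hide the deficit. Expect compliance to look about 6% lower that way and 3% lower by oscillometry, but 35% lower starting from degassed lungs.

So withhold your conclusion and add a terminal maneuver. Under deep anesthesia, give five minutes of pure oxygen, then occlude the airway for another five. Inflate slowly to 40 cmH₂O, empty to −10, and compare deflation slopes around 3–7 cmH₂O.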